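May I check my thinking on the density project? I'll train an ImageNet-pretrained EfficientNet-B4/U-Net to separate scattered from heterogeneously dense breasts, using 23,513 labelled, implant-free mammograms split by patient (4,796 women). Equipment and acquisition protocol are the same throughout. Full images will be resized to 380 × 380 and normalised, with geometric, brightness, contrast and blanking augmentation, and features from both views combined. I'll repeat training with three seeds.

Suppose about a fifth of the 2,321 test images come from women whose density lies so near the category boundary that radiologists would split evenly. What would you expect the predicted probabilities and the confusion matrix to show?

I'd expect probabilities near 0 or 1 for clear cases, a band around 0.5 for borderline ones, and a mostly diagonal confusion matrix with errors in both directions.

A fifth of 2,321 is about 464 images. If their labels are effectively coin tosses, any model will disagree with about half, giving roughly 230 errors, or about 115 in each off-diagonal cell if the threshold favours neither class. That puts the accuracy ceiling near 90%, and mistakes on clearer cases will lower the result somewhat. Networks are often overconfident, so the middle band may be broad before calibration. Your three seeds should score similarly while disagreeing mainly on those borderline women.

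Could it be reading background artifacts instead of tissue? Those would have to track the density label, and uniform equipment and protocol, no implants and a patient-level split remove the main routes. Meanwhile, fibroglandular tissue is a large, strong signal that easily survives resizing to 380 × 380. I'd read errors concentrated at the boundary as ambiguity in the labels.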